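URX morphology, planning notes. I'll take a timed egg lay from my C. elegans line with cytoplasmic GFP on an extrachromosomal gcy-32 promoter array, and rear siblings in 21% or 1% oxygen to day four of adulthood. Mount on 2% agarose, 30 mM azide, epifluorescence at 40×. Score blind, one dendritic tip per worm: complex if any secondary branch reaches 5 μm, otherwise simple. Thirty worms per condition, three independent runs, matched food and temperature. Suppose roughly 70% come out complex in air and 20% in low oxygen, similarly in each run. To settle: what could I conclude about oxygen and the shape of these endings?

The gap is about 50 percentage points, with 90 worms per condition, scored blind and repeated across three runs. That is far beyond sampling noise.

Could this array's GFP level be responsible? Expression differs between lines, and between worms carrying an extrachromosomal array, but I am splitting siblings from one line, so both conditions draw on the same range of copy number and mosaicism. That could shift the baseline frequency of complex tips without separating the groups. To fake the difference, low oxygen would have to dim the reporter enough to hide 5 μm branches in half the worms while leaving their dendritic tips scorable. That is unlikely, since gcy-32 drives strong expression in URX and GFP still matures at 1% oxygen, with days available to do so.

The exact percentages belong to this line and age, and a single time point doesn't distinguish reduced growth from retraction. I could conclude that rearing oxygen influences the shape of URX endings, with complex branched tips much more common in day-four adults raised at 21% than at 1%.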